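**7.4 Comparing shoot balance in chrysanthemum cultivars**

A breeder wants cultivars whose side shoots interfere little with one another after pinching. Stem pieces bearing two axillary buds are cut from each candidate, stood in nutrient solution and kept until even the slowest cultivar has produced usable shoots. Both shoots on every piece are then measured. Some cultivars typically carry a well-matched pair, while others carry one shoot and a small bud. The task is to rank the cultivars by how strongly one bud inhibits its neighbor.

The customary ranking uses the final relative growth index, RGI = longer shoot length / combined length, where 0.5 denotes equality and 1 complete dominance. Its flaw is that it discards the order of growth. Imagine a shoot that reaches 60 mm while holding its neighbor at 4 mm, giving 0.94. If it stops and the neighbor grows to 55 mm, the score becomes 0.52. A matched pair indicates weak competition only if the shoots grew at the same time.

Establish that history as follows.

1. Measure both buds daily. Simply waiting longer does not bring cultivars to the same stage, because activation time and growth duration can vary independently.
2. Choose a rate that separates slow from rapid growth in the curves. Arabidopsis buds count as active above about 2.5 mm/day, but chrysanthemum needs its own check. Report the percentage of pieces with an active bud, and calculate RGI only for these.
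3. Before ranking anything, graph upper against lower shoot length for each piece, linking consecutive days. This is the decisive step. Simultaneous growth follows the diagonal, dominance follows an axis, and sequential growth follows an axis before bending sharply toward the diagonal.
4. Compare the frequencies of these shapes among cultivars. For bent paths, inspect length against time. A second bud that starts only as the first slows suggests strong inhibition followed by release.
5. Tabulate the longest shoot's days to activation and maximum growth rate separately from competition.
6. Where growth is sequential, follow RGI through time, looking for a rise and fall. Its value before the leader stops is a useful supplement, although not a validated correction.
7. Include single-node pieces to learn whether late starts or early stops also occur without a neighbor.

Sequential growth has been seen in certain Arabidopsis lines, and its frequency in other plants is unknown. If the paths reveal no handover, the breeder can rank by final RGI.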